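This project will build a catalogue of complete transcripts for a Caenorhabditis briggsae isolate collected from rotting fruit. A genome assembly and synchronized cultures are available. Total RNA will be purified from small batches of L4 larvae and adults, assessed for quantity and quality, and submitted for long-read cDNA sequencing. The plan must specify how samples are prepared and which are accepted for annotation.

Only RNA from worms bead-milled without predigestion will enter the catalogue. Warming worms in detergent and proteinase K can roughly halve the integrity score while yield stays normal, even when shearing and column cleanup follow. Direct milling is expected to give similar amounts of essentially intact RNA.

Washed animals will go into 350 µL of RLT plus 1% beta-mercaptoethanol with one 5 mm RNase-free steel bead. They will immediately receive two 2-minute runs at 20–30 Hz at room temperature, with the rack reversed halfway. After a 3-minute full-speed spin, the supernatant will be combined with an equal volume of 70% ethanol and purified on RNeasy columns.

Support for this approach is limited and comes from C. elegans, so each stage will be piloted in three pools of about 30. We will record fluorometric yield, but acceptance will require sharp ribosomal peaks and an RNA Quality Number of at least 8. We will extend milling if carcasses persist and reduce delays and warming if integrity falls short. Libraries with short cDNA or strong 3′ bias will not be used to define transcript starts.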